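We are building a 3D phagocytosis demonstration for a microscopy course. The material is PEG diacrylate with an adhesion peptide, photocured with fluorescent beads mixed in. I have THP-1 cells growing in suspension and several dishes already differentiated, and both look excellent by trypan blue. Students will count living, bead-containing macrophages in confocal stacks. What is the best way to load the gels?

Use the suspension cells. Mix them into the precursor, cure it, and then give the gels 200 nM PMA for 72 hours. Rinse twice or more and replace with PMA-free medium before class.

Your dishes look like a shortcut, but differentiated THP-1 cells can fare badly during radical curing that leaves monocytes healthy. Trypan blue beforehand cannot predict this.

The advice comes from soft thiol-ene PEG, and not every lab sees the same effect. For your diacrylate, prepare both versions, compare live/dead counts, and confirm macrophage markers before the course.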